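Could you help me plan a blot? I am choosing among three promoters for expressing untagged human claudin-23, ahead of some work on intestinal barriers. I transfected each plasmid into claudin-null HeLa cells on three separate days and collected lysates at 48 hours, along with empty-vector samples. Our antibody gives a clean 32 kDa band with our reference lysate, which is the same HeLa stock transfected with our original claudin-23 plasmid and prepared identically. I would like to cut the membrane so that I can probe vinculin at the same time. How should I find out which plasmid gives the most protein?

You can cut the membrane and measure the band at 32 kDa.

A transfected reference can mislead when the samples are epithelial cells making their own claudins. Claudins assemble with one another, and some assemblies survive SDS, so native claudin-23 in a colonic line can run near 130 kDa. That situation calls for an uncut membrane and a knockdown to identify the band. Your samples, however, are claudin-null HeLa cells expressing one introduced claudin, exactly like your reference. The reference therefore shows where your protein should run.

1. Measure the protein concentration of each lysate, and use the same sample buffer, reducing agent and heating as you did for the reference.
2. Run a twofold dilution series of one lysate to find a load at which both claudin-23 and vinculin give signals proportional to the amount applied.
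3. Load equal amounts on a 4–20% gel. Keep all three promoters from a given day together, with their empty-vector sample, the reference and a prestained ladder.
4. Transfer, check for evenness with Ponceau S, and cut at about 70 kDa.
5. Block both pieces. Probe the lower one for claudin-23 and the upper one for vinculin, which runs near 120 kDa.
6. Wash, add the secondary antibodies, wash again and image without saturation. Confirm that the band is level with the reference and missing from the empty-vector lane.
7. Subtract local background and divide each claudin-23 signal by the vinculin signal from its lane.
8. Express those ratios relative to the same promoter within each day, and compare them across the three days.

Choose the plasmid that is consistently highest. The ranking reflects DNA delivery as well as promoter strength, so measure transfection efficiency too if you want to make a claim about the promoters themselves.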